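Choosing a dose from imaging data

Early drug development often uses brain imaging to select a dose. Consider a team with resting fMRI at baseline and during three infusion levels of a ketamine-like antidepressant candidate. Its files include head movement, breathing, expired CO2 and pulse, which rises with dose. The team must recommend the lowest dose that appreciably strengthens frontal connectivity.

A pulse that rises with dose warns that artefact may rise with it. Spatially structured noise can outlast regression of physiological or tissue signals and produce a convincing dose-response curve. For ketamine itself, removing noise by independent component analysis (ICA) can change predominantly stronger connections into predominantly weaker ones. A new compound may behave differently, so examine direction before fitting any curve.

Apply spatial ICA run by run, reviewing noise labels at every dose. The primary regression should contain the noise time courses, 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and end-tidal CO2. The recordings remain necessary because ICA misses global fluctuations.

Next, calculate atanh(r_dose) − atanh(r_baseline) under this model and under tissue-only, physiology-only and ICA-only alternatives, keeping motion throughout. Cross-check with network dual regression, which tends to be steadier.

To assess model size, supplement the tissue model with phase-randomised ICA and physiological regressors, each having |r| < 0.1 with its source. An ICA-like outcome suggests indiscriminate signal loss.

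Prefer the combined model, while acknowledging possible overcleaning. Strengthening that appears only without ICA is an unsafe basis for choosing a dose.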